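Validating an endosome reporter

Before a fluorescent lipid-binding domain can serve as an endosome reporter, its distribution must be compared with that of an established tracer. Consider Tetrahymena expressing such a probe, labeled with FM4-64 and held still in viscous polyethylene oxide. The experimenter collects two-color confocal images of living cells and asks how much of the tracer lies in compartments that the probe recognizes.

Choosing cells by their healthy outline is unreliable here. Mounted Tetrahymena can develop apparent multivesicular phagosomes that collect FM4-64, increasingly with time and particularly in polyethylene oxide. If the probe ignores these bodies, a good reporter could look poor.

With the probe channel hidden, search each cell's full depth for large, dye-positive bodies enclosing smaller vesicles. Photograph and measure only cells with few or none, and replace slides often. Because the artifact has been described only qualitatively, check its influence by plotting overlap and rejection rate against time since mounting.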